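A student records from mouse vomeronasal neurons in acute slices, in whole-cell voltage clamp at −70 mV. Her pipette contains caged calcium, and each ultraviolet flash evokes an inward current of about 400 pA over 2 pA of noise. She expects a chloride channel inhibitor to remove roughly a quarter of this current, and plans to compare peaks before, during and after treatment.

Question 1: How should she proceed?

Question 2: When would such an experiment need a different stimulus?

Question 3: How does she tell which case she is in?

Answer 1: She should keep the flashes and make the comparison as planned. For each neuron, block is 1 − I(drug)/I(control). Repeated flashes in vehicle will show any rundown, and recovery on washout will support a real drug effect.

Answer 2: A change is needed when the expected loss of current is about as small as the noise. This happens with 1:100 urine, which evokes only a few picoamperes at −70 mV, so partial inhibition amounts to less than 1 pA. The remedy there is to screen apical neurons for the uncommon cells that respond to 10 nM 17β-estradiol 3,17-disulfate (E1050). These can give around 500 pA, although that figure rests on limited evidence and needs checking in one's own slices.

Answer 3: She multiplies her control current by the expected fractional block and compares the product with the noise. Released calcium opens the channels directly and already gives her 400 pA. A quarter of that is 100 pA, or fifty times her noise, so searching for steroid responders would only cost her time.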